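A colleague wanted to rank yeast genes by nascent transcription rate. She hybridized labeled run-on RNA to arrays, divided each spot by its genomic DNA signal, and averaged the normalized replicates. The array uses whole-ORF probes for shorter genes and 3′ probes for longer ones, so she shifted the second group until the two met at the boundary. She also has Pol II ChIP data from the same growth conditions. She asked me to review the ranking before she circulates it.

The shift removes the step but leaves the slope within each group. Even after genomic DNA normalization, run-on signal declines with ORF length more steeply than ChIP signal does. ChIP has no run-on labeling step, so that excess should be treated as an artifact that ranks short genes too high.

I would replace her shift with this procedure. Convert both log2 datasets to z-scores over shared genes, saving the run-on mean and standard deviation (SD). Separately for each probe design, fit a lowess curve against length for each assay, starting at a 20% span. The bias is the run-on curve minus the coding-region ChIP curve. Calculate (run-on z − bias) × SD + mean, back-transform, and rank again. If the curves already agree, no correction is needed.

Her new length trend should follow ChIP without an extra step. Support for this comes from one yeast platform and assumes ChIP's trend is real, so she should also compare Spearman correlations with independent H3K36me3 data before and after.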